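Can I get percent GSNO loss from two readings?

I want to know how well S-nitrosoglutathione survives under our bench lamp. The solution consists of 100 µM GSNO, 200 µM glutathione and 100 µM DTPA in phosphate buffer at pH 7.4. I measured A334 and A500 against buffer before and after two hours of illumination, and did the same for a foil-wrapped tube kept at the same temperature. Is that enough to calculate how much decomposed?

Yes, those readings will do. Late readings become misleading when a thiol is mixed with selenite, particularly at about 10 µM or more, because secondary products raise A334 again after the GSNO has gone. Your solution has a thiol but no selenite, so those products cannot form.

Take A = A334 − A500 at each time, and calculate percent loss as 100 × (A_start − A_end)/A_start. Do this for both tubes and report them together as loss at two hours. The extra loss in the uncovered tube shows the effect of your lamp.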